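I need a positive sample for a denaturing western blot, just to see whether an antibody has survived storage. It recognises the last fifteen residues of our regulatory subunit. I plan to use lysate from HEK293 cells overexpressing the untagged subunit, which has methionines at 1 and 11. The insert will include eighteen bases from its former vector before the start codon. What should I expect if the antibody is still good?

I notice old vector sequence sitting ahead of a gene with a nearby second start. That arrangement can give mainly a shortened protein, probably through later initiation, and in a regulation assay the missing terminus could produce a false negative.

It might happen here too, but it would spoil my answer only if I needed those first ten residues. Both forms end in the same epitope, and a denaturing blot asks nothing of their function. I expect a band near the subunit's mass, possibly about 1 kDa low or doubled, and any of these means the antibody works. I'll use the construct as planned, with the customary untransfected lane.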